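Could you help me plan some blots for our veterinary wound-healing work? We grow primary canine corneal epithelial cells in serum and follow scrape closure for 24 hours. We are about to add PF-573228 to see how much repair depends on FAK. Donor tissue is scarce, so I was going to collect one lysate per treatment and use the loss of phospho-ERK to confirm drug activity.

Use FAK-pY397 to confirm activity, and spend your spare cells on a second harvest. Phospho-ERK may go up even when the inhibitor works. In human Caco-2 cells it can climb well above control within an hour and remain high the next day, although FAK phosphorylation and migration both decrease. The literature is inconsistent, with reductions or no effect in other lines, so the direction in dog cornea needs its own check.

1. Split each donor's cells into drug and vehicle wells for both 1 hour and 24 hours. Keep the medium and exposure identical to those in the scrape assay.
2. Measure pY397, phospho-ERK and both total proteins in every sample.
3. Express each phospho/total ratio relative to that donor's vehicle ratio at the same hour. Test for change in either direction, and let variation among the first donors guide how many you need.
4. Add intermediate harvests if the response switches direction.
5. If ERK overshoots, try a concentration range and a chemically unrelated FAK inhibitor before proposing feedback, since off-target activity could also be responsible.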